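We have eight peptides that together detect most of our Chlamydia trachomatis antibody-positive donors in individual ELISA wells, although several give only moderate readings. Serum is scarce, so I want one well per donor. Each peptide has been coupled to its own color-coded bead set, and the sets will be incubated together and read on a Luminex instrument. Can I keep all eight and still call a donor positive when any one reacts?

Yes, keep all eight. Signal can fall when different peptides are intermingled on one surface, probably because antibodies cannot reach two identical copies, although findings vary among labs. Your beads each carry a single peptide, so identical neighbors remain available even when the sets share a well. There is no reason to drop the moderate ones on that account.

Proceed with ordinary multiplex validation. Subtract control-bead background, establish a cutoff for each peptide from negative donors, and check the overall specificity of your any-positive rule. Confirm agreement with your ELISAs on the same sera.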